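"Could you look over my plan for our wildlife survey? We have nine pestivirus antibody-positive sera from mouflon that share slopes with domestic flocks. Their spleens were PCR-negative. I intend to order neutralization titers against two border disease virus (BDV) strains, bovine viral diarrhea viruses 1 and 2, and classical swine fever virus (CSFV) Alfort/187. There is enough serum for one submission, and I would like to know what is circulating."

A quick answer from that panel could label a CSFV-related ovine pestivirus as BDV. Infected sheep tend to neutralize genotype 1 CSFV, including Alfort/187, poorly, but genotype 2 strongly. Add the genotype 2 strains Diepholz and Catalonia01 now, plus the ovine virus if possible. Request parallel endpoints, take each species' top titer, and look for a consistent fourfold advantage. Call BDV only if it beats genotype 2 too. If genotype 2 wins, have the veterinary authority exclude swine fever. This is unvalidated in mouflon, so keep seeking RNA to sequence.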